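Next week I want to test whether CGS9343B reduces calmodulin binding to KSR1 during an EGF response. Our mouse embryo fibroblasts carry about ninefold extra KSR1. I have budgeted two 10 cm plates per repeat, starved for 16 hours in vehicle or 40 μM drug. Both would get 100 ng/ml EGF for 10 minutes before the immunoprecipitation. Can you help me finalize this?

Add an unstimulated plate for each treatment, making four per repeat. EGF rapidly strips nearly all recoverable calmodulin from KSR1 in your cells, and the drug prevents this without changing resting binding. Your two plates would show more complex with drug and tempt you to report stronger binding.

Lyse and wash with 1 mM calcium, as chelation abolishes the interaction. Divide calmodulin by precipitated KSR1, set resting vehicle to 1, and calculate stimulated minus resting within each treatment. Run three independent repeats, and report roughly −1 for vehicle and 0 for drug as prevented loss.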